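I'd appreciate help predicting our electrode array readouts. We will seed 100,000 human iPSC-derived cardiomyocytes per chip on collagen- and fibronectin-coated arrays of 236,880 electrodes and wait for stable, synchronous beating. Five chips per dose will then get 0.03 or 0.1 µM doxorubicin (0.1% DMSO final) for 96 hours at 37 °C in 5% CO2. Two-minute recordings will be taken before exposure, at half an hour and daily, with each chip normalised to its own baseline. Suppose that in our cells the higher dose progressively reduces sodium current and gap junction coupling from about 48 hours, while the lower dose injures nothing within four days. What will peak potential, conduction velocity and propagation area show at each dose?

The extracellular spike depends on the fast sodium-driven upstroke, while conduction depends on both sodium current and gap junction coupling. Losing both will shrink spikes, slow the wavefront and eventually leave some regions unactivated or below detection.

Could four days of DMSO mimic this? At 0.1% it is generally well tolerated by these cells, and both groups receive the same amount, so it could not explain a decline confined to the higher dose. Any drift from solvent or culture age should be modest and shared.

At 0.03 µM, expect all three readouts to stay near baseline through 96 hours. At 0.1 µM, expect little change at half an hour or 24 hours, followed by falling peak potential and conduction velocity from about 48 hours, becoming clearer at 72 and 96 hours. Propagation area should also shrink, possibly a little later, because slowed waves can still cross the whole sheet until local block develops. All three should be lowest on day four.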